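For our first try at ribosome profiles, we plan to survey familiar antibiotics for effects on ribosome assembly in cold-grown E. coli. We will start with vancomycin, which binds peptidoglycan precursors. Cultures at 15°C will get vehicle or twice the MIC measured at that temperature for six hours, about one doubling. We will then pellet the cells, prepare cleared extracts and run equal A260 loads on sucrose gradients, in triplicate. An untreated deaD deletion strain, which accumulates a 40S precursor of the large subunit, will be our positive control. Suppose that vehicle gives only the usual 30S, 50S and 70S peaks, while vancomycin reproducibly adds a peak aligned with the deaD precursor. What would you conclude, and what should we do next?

Your peak would show that a particle sediments like the deaD precursor, so the issue is how it got there. Vancomycin normally penetrates E. coli poorly, but cold is known to sensitize it, and you measured the MIC at 15°C, so inactivity is not my concern. A general gradient fault is also unlikely, given clean vehicle profiles and reproducibility.

Consider the cells, though. They begin with a full stock of mature ribosomes, which after at most about one doubling still make up roughly half or more of the total. Meanwhile, they are trying to grow with wall synthesis blocked. By six hours, some may have burst and others may be leaky or fragile. Fully released contents leave with the supernatant, but damaged cells pellet alongside intact ones.

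Ribosomes in those damaged cells can lose magnesium and meet RNase I, which I know to be a periplasmic enzyme in E. coli that attacks destabilized ribosomes. A mature 50S subunit that has loosened, lost proteins or been nicked can sediment near 40S. It would survive clearing and absorb at 260 nm, and equal loading would conceal how much material had been lost. Neither vehicle nor the deaD strain experiences this wall damage, so neither controls for it, and triplicates would simply reproduce it.

A real, indirect assembly defect remains possible, because assembly is vulnerable in the cold. However, vancomycin acts outside the cytoplasm, and I think damage to finished subunits is the likelier explanation, although the profile cannot establish either. Even intact rRNA would not settle it, since an unfolded subunit could retain that.

What separates the explanations is the particle's age. I would make no assembly claim yet, and would repeat this one condition before extending the survey. Label RNA with radioactive uridine, chase until the label resides in mature ribosomes, then add vancomycin or vehicle. If the 40S peak has about as much label per A260 as the mature particles, it comes mainly from old ribosomes breaking down. If it is largely unlabeled, it was made during treatment, and you have an assembly lead worth pursuing.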